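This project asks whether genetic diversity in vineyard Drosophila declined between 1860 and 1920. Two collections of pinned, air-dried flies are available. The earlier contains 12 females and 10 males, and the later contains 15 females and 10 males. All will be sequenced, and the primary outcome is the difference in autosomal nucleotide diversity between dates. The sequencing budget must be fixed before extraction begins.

**Rationale.** Uneven genome quality can distort a diversity comparison. Directing spare reads to the smallest flies would probably leave the poorest genomes unrepaired, because preservation appears more important than tissue mass. Males of about 1 mg can give good genomes at these ages. Weak libraries are expected chiefly among females, whose larger bodies may decompose for longer while drying.

1. **Set the reserve.** We will multiply each group's size by its assumed weak fraction, using one half for earlier females, one third for later females and one tenth for males. This gives 6 + 5 + 2 = 13 libraries, so about 85% of the reserve is assigned to females.

2. **Extract.** Whole flies will stand in lysis buffer with proteinase K for two hours at 56°C without shaking.

3. **Run a shallow pilot.** We will use paired 50 bp reads, anticipating inserts near 50 bp. Insert length, mapped fraction and duplication will determine revised allocations. Particularly short inserts warn of poor breadth.

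4. **Sequence fully and top up.** Genomes below 10× depth or 80% breadth will be flagged and sequenced further where unique molecules remain.

5. **Retain weak genomes.** Those still flagged will be called as the most frequent base per site and counted as one allele.

6. **Verify sex.** The ratio of X to autosomal depth should approach 1 in females and 0.5 in males.

7. **Test the assumption.** Support for the sex difference is slight, drying is an untested explanation, and findings vary between laboratories. The analyst must compare autosomal quality between sexes separately within each collection, so that age and handling are not mistaken for sex.

8. **Screen for damage and estimate diversity.** A singleton A/T share well above the modern value of roughly 55% suggests deamination. In that event, singletons will be excluded from both collections before diversity is compared at sites covered in both.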